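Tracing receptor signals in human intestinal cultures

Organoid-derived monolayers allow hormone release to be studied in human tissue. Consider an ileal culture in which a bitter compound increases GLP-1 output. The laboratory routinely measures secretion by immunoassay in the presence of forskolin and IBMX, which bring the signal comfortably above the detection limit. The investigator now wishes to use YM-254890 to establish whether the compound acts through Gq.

The first task is to find a background stimulus that the inhibitor leaves alone. Forskolin/IBMX appears safe because it raises cAMP directly. Yet in the mouse GLUTag line, YM-254890 reduces the secretion it evokes, even at 100 nM. Such a fall can make a compound seem Gq-dependent when its action is untouched. Release evoked by 300 nM phorbol 12-myristate 13-acetate (PMA) is spared in that line, making PMA the leading candidate.

This knowledge rests on one cell line and one inhibitor, so it must be checked in organoids. Leave out the bitter compound and test 300 nM PMA, 50 mM KCl and forskolin/IBMX (10 µM each), with and without a YM dose that blocks Gq-driven calcium signals. Choose a stimulus whose response is preserved, then confirm that the compound has a measurable effect on top of it.

In the main experiment, calculate 100 × (stimulus plus compound / stimulus alone − 1) separately for vehicle and inhibitor. A reproducibly smaller effect with inhibitor supports a role for Gq. Examine raw secretion too, because division cannot fully correct severe suppression.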